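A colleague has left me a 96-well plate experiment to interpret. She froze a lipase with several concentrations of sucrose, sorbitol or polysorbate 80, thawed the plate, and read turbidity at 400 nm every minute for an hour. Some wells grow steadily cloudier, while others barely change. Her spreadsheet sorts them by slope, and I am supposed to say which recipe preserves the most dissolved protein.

Turbidity mostly reports large particles, so wells where precipitation finished before reading can look as steady as protected wells. Her slopes leave recovery unknown, and its ranking could differ.

I will repeat the freeze, taking sucrose and sorbitol up to hundreds of millimolar and keeping polysorbate around 0.2–0.8 mM, where it sometimes helps. After ultracentrifugation, I will compare blank-corrected supernatant protein absorbance, A, with that of never-frozen lipase, A₀. I will rank recipes by the fraction lost, 1 − A/A₀, and recommend one that brings it to zero.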